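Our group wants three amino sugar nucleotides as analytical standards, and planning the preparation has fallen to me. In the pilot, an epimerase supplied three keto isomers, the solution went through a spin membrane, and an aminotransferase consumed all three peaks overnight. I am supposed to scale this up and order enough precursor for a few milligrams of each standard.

Before ordering, I need evidence that the pilot made three different amines. Epimerase slipping past the membrane could have fed every isomer into the only one the aminotransferase accepts, leaving me a large batch of one compound. I will identify the products, checking for coelution. Alongside that, I will give filtrate extra starting isomer overnight without aminotransferase, because only a disturbed equilibrium exposes lingering activity. Each standard goes into the plan once I have seen it form in a reaction that tests negative for epimerisation.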